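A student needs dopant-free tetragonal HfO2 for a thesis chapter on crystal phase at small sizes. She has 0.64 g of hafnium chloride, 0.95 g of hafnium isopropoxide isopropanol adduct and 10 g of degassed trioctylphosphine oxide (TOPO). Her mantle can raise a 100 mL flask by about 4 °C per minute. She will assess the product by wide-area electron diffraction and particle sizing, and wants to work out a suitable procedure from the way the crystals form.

Begin with what sets the phase. Bulk hafnia is monoclinic at room temperature, but surface energy can favor the tetragonal form in tiny, rounded crystals.

Next, suppose that nucleation between 200 and 340 °C favors growth along one axis. This is an inferred mechanism, but it explains why gradual heating gives monoclinic rods. Time in that window is t = (340 − 200)/r, where r is the heating rate. Her mantle gives 35 minutes.

Increasing r shortens t, but no sufficient rate is established. Keeping the precursors out until the solvent is hot bypasses the ramp altogether.

It follows that she should premix the solids in a glovebox, preheat only the TOPO to 340–390 °C under argon, and add the powder in a single portion. She needs vigorous stirring, argon counterflow, a shield and hood venting. Both ends of that range give tetragonal dots, with slightly smaller ones at 390 °C.

She can start with a two-hour hold, cool to about 80 °C and wash with acetone. Diffraction and an aspect ratio near 1.3 then test the prediction.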